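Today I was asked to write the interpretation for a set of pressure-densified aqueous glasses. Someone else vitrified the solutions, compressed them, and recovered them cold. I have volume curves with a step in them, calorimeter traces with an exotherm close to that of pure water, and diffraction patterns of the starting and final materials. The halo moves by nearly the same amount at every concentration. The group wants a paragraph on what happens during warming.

What would I see if these glasses were only relaxing? I could see exactly this, because a solute-rich glass gains mobility and loses its extra density at nearly the temperature where water transforms. For now I can report the shift and offer only a provisional mechanism based on composition.

Two amorphous states should have two glass transitions, so that is what I need to measure. I need pressure-annealed samples, bracketed by water and a concentrated solution. I will stop the first heating just after the exotherm, short of crystallization, anneal for half an hour near 128 K, then cool and scan again.

I might be tempted to read a large second-scan step near 140 K as relaxation, but some preparations give that after real polyamorphism. The first scan carries the weight. I will write "relaxes continuously" only where the separate, lower transition is gone and both scans share the concentrated solution's large one. Diffraction at 2 K intervals should then show drift rather than a jump with two halos.

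Published findings conflict, so I will verify the pattern for our preparation route.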